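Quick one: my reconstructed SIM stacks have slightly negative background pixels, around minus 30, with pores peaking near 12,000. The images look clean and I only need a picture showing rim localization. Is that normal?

Yes, that's normal, and your images are fine to use. SIM reconstruction filters the data in Fourier space, which leaves background noise scattered on either side of zero. Minus 30 is only 0.25% of your pore peaks, so there is no reason to reconstruct again.

For the picture:

- Choose a single slice through the nuclear equator, or project two or three central slices. Projecting the whole stack puts the top and bottom pores over the interior and hides the rim.
- Set the display minimum to zero and the maximum near 12,000 in Fiji's Brightness/Contrast window. Lower the maximum a little if the rim looks dim, keeping the scaling linear.
- Use greyscale for a single channel, or green and magenta for a merge, and add a scale bar. Check that it uses the reconstructed pixel size, usually half the raw one.
- Export a copy as TIFF or PNG, setting the display range before converting to 8-bit, and keep the original stack.

In the legend, say that it is a SIM reconstruction, whether it shows a slice or a projection, and that negative values were clipped for display.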